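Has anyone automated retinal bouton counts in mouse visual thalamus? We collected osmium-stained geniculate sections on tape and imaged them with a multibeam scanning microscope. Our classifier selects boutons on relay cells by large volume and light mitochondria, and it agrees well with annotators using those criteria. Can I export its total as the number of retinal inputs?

**Best answer:** Call that total "putatively retinal" for now, because it may be inflated. Interneuron dendritic terminals (F2 boutons) can match both features, fooling classifier and annotators alike.

Check each candidate's full surface, and reject any with both incoming and outgoing synapses. Trace the survivors, rejecting those attached to dendrites with presynaptic sites. Retain those on axons with consistently light mitochondria, and list untraceable ones as unresolved.

Results elsewhere are mixed, so run confirmed interneuron terminals through your classifier to see how often it accepts them.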